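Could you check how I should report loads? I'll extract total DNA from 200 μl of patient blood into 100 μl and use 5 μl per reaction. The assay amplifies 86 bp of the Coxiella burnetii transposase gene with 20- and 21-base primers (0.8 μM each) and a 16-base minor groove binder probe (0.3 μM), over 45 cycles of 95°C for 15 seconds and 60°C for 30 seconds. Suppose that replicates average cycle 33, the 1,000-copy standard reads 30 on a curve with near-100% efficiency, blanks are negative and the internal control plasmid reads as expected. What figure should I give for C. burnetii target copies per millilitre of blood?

I'd report about 1.3 × 10⁴ target copies per millilitre of blood, or 4.1 log10.

Your sample comes up three cycles after the 1,000-copy standard. With doubling each cycle, that's eightfold less, so there are about 125 copies per reaction. You tested 5 μl of a 100 μl eluate, which makes 2,500 copies in the whole extract. That came from 0.2 ml of blood, giving 12,500 copies per millilitre. Checking it another way, each reaction represents 10 μl of blood, so we multiply 125 by 100.

Is cycle 33 too late to trust? At 125 copies, random sampling contributes only about 9% variation, your blanks are clean, and the control gives no sign of inhibition, so I'm comfortable quantifying it.

The transposase gene occurs in multiple copies per genome, with the number varying by strain. That would matter if you converted to organisms, but you're asking for target copies, so no division is needed. Just label the result “C. burnetii transposase (IS1111) copies per ml of blood”.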